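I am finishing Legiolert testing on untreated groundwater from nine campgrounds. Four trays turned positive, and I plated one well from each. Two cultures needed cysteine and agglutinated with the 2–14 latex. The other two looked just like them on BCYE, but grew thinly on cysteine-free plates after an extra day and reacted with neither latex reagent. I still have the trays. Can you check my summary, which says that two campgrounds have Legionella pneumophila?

Confirming by cysteine dependence and latex is customary, but it undercounts because a single L. pneumophila strain can fail both checks. Your two remaining cultures fit that description, with normal colonies and weak growth lacking cysteine. Change them to "presumptive L. pneumophila, identification pending," even if the growth recurs on fresh agar.

Go back to the trays and take 1 mL of positive well fluid. Spin it at 13,000 × g for two minutes, resuspend the pellet in 200 µL of water, and heat at 95°C for ten minutes. Put 1 µL into a 10 µL mip qPCR. Duplicate MALDI-MS on your colonies also works, provided at least one score exceeds 2.00.

Count a campground as confirmed if either method identifies L. pneumophila, and note the unusual reactions. Before calling any tray falsely positive, test its other positive wells and any positive dilutions.

Your total could be two, three or four. The evidence for this pattern comes from one region, and appearance alone cannot tell you which total is right.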